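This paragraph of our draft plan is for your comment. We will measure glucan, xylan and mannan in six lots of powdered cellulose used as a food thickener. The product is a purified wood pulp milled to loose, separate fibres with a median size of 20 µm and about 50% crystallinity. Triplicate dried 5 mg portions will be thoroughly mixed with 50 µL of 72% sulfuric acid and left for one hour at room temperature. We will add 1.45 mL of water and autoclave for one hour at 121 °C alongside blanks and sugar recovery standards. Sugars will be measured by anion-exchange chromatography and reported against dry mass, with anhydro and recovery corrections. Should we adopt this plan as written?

What gets written down is corrected sugar mass divided by dry powder mass. For that to equal the polymer content, the acid must reach all the cellulose, the chains must become monomers, the losses must match those of the standards, and the peaks must be assigned properly.

Access is where I would most expect a silent error. Cellulose that never dissolves in the strong acid largely survives the autoclave, and soluble recovery standards cannot reveal that. But these are loose, separate 20 µm fibres of purified pulp, thoroughly mixed, with no dense granules or appreciable lignin to shield them. Crystallinity of 50% is ordinary, and 72% acid dissolves crystalline cellulose too. Room temperature is a little below the 30 °C I know to be customary, but an hour should suffice for material this fine.

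Is 50 µL too little? It comes to 10 µL per milligram, the conventional proportion. That volume weighs about 82 mg and contains 59 mg of acid, so adding 1.45 mL of water gives roughly 3.8% by weight. An hour at 121 °C in that is the normal way to finish hydrolysing the oligomers.

Some sugar will be destroyed, particularly xylose. Free standards are exposed for slightly longer than sugars still being released from chains, so the correction could overshoot a little. That is a small, accepted bias, and it should be similar across the six lots. The anhydro correction handles the water added on hydrolysis, and drying removes moisture from the denominator. Weighing 5 mg needs a suitable balance, but a portion holds a great many fibres, so sampling should be fair, and the triplicates will show the scatter.

That leaves small xylose and mannose peaks beside a large glucose peak. They elute close together, but separating them is routine for this chromatography, and the planned standards will make poor resolution obvious. I would expect a few percent of either sugar to be comfortably measurable.

None of these doubts survives as a reason to change anything. I am confident enough to say that we should adopt the plan as written.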